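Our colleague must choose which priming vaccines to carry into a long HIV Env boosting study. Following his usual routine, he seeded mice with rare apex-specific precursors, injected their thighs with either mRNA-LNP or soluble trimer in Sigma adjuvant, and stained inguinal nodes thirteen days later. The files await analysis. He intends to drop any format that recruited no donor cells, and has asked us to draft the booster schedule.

Holding the injection site constant is standard practice, but here it could eliminate a usable prime. This kind of adjuvanted trimer may barely engage scarce precursors from muscle while working at the same dose intraperitoneally.

Before scheduling boosts, he should give fresh recipients 10 μg of the adjuvanted protein intraperitoneally and measure epitope-specific donor cells in splenic germinal centers at days 8 and 13. A parallel thigh group should serve as the route control, since the effect may not extend to every trimer. If the spleens respond, protein remains a candidate, unless the study requires intramuscular priming.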